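A binding reagent detects only exposed sites, so anything packed against a target can make it seem scarce.

One way to measure a protein's arrival at the cell surface is to attach biotin to its outward-facing lysines. Mouse TMC1 labels poorly even when it has arrived, probably because those lysines lie against the membrane or pair with opposite charges.

Nanoparticles can be similarly unresponsive. When biotin sits on tethers no longer than the surrounding polymer coat, even excess streptavidin, an exceptionally tight binder, can leave most particles empty. Nearby chains probably bury the biotin. In each case, the sites exist but the reagent makes little use of them.

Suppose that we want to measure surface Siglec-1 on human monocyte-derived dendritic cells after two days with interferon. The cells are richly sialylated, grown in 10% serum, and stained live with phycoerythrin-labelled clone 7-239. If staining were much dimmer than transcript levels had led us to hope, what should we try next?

Once again, a single reagent must find its site on a crowded surface, where obstruction and scarcity look alike. The antibody's epitope corresponds to TMC1's lysines, and the cell's sialic acids, which Siglec-1 binds, to the polymer coat. Streptavidin warns us against trusting affinity. We might wrongly decide that little receptor reaches the surface. Unlike the particle maker, we cannot choose the coat's length, but we can trim it enzymatically.

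On an overexpressing mouse line, sialic acids mask Siglec-1 from 7-239 despite its nanomolar binding, while 7D2, another ligand-blocking clone, is barely affected. For dendritic cells this remains a suspicion. Test it with 0.4 U/ml neuraminidase for one hour at 37 °C beside a buffer control, confirming that MAL-II lectin staining falls. Stain with each clone separately. If 7-239 brightens while 7D2 holds nearly steady, the receptor was partly hidden, and 7D2 should be used to estimate its abundance.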